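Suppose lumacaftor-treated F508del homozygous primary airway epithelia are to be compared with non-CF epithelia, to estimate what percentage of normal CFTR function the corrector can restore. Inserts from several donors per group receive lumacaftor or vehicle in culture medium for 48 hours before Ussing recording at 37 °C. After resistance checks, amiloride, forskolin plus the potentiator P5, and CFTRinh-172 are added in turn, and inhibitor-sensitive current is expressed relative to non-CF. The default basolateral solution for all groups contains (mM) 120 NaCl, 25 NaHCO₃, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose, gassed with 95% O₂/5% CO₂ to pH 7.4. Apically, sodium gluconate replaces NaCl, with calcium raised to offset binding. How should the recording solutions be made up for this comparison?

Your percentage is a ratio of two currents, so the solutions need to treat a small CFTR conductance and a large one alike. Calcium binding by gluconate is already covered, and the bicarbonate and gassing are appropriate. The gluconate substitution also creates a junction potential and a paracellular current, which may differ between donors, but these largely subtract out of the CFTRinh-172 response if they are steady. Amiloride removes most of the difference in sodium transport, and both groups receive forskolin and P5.

An absent ingredient could also treat the groups unequally, and your solutions contain no inorganic phosphate. The cells have it throughout their 48 hours of correction, then lose it just as you measure them. If its withdrawal reduced channel activity at all, corrected cells, whose few poorly opening channels limit the current, could show that more than non-CF cells.

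You could not predict an actual effect from this argument alone. Experimental measurement of rescued F508del is what indicates that its current after lumacaftor is commonly a few times larger with phosphate present, whereas wild-type current barely responds. Phosphate acts within minutes and requires apical sodium, and having it in the culture medium is not enough. The evidence base is small, and improved gating is only a suggested explanation, but your default is likely to make the corrector look too weak.

I would give every group 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides, reducing KCl to offset the 4.9 mM potassium they supply and retaining your apical sodium gluconate. Keep calcium and phosphate in separate stocks, and bring the mixed, gassed solutions to pH 7.4 at 37 °C. To see the dependence in your own cultures, record a few sister inserts phosphate-free, with potassium matched, and compare their CFTRinh-172 responses.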